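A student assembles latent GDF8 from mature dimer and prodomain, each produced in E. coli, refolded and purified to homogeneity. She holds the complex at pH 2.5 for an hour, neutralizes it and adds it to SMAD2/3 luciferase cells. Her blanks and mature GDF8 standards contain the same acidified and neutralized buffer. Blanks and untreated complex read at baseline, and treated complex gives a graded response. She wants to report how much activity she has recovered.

She should read the treated sample directly from the mature GDF8 standard curve and correct for dilution.

Question 1. Why can she attribute the response to GDF8?

Answer. Attribution becomes difficult when acid is applied to partly purified medium from mammalian cells. Host material, possibly latent TGFβ, can then become active and drive the same reporter. That situation calls for a selective antagonist, a mock purification and confirmation by protease activation. Her complex, however, was assembled from pure proteins made in bacteria, which produce no TGFβ or activins of their own. It never contained conditioned medium, so that source of background is absent. Her treated buffer also reads at baseline, which shows that the pH adjustment is not generating a signal by itself.

Question 2. How should she calculate the result?

Answer. She first fits the standard responses against concentration, usually with a four-parameter logistic curve. Next, she selects sample dilutions whose responses lie clearly above the blank and below the plateau. She interpolates each one and applies this formula:

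Stock activity = interpolated concentration × total dilution factor.

The dilution factor must include the volumes of acid and base as well as the dilution into the well. She then checks that the corrected values agree across dilutions and averages them. Repeating the activation on separate aliquots gives her an estimate of its variability. Staying within the responsive range matters most here, because near the plateau a small difference in light produces a large difference in estimated concentration.

Question 3. What does the number mean?

Answer. It is the activity recovered after acid treatment, expressed in mature GDF8 equivalents. She should report it with its variability, the activation conditions and the identity of the standard. She should not describe it as the mass of free GDF8, because ligand can be active while still associated with its prodomain.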